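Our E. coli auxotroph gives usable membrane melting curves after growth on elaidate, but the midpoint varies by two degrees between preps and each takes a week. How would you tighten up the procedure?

I'd standardise growth and harvest first, because the likeliest cause is variable elaidate incorporation. Before spending another week, run three aliquots of one existing prep. If they also differ by two degrees, start at step 5.

1. Start from single-use frozen stocks, wash away any oleate from the starter, and include an unsupplemented control to catch revertants.
2. Use one batch of elaidate in defined medium, typically at 50 to 100 µg/mL with Brij 58. Avoid Tween 80, which supplies oleate.
3. Grow for at least six generations at a fixed temperature between 37 and 40 °C, and harvest at the same OD600, around 0.5. Prewarm everything, since these cells tolerate cooling poorly.
4. Wash in warm buffer with 0.1% fatty-acid-free albumin to remove free elaidate, then in buffer alone. Keep lysis, pH and magnesium identical.
5. Scan at 0.5 °C per minute in the same direction, measuring temperature in the sample. Fix the membrane concentration, any probe ratio and the baseline fitting.
6. Include a frozen reference aliquot in every session.

If the scatter persists, check whether the midpoint tracks fatty acid composition by GC. To save time, grow three cultures in parallel and store membrane aliquots at -80 °C. If you only need the lipid transition, liposomes from a whole-cell lipid extract are quicker, though their midpoint may differ slightly.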